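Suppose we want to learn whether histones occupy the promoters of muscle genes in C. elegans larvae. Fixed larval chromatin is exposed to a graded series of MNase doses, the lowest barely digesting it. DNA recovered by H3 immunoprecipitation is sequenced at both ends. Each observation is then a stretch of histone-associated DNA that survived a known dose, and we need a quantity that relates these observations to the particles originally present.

Stable nucleosomes protect about 147 bp. Fragile ones are cut internally at the lowest dose, leaving shorter pieces that nucleosome-sized windows miss.

Let s and m be local counts below and above 140 bp, with library totals S and M. Combined coverage, (s + m)/(S + M), approximates m/M when S is much smaller than M, hiding those pieces. We therefore use 1,000,000 × s/S at the lowest dose to locate candidates. Further digestion destroys fragile particles, so this quantity, recomputed per dose, must fall. Evidence outside flies and yeast is thin, so check that decline across worm replicates.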